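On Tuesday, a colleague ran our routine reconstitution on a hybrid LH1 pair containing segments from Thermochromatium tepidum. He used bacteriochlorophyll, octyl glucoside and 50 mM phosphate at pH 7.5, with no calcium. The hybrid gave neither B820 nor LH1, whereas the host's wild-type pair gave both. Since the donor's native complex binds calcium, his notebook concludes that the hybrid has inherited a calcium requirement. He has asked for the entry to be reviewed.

The conclusion is premature. This phosphate has an ionic strength of roughly 0.12 M, and half that can abolish visible calcium-free assembly in a delicate hybrid. Wild type withstands it, so that control settles nothing. He should work near 0.02 M, in 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL with no added salt, comparing samples with and without 5 mM CaCl₂. Even weak calcium-free assembly would disprove the requirement, while another blank would mean only that none was detected. Support for these thresholds is limited, so he should also vary NaCl himself.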